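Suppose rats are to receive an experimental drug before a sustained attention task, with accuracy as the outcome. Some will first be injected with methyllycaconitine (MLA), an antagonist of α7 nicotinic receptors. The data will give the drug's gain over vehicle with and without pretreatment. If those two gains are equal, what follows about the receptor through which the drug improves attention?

Start with how the gain arises. Let f be the fraction of brain α7 receptors blocked, A(1 − f) the gain produced through α7 as a function of the fraction left free, and B the gain produced elsewhere. In a simple additive model, the gain without blocker is A(1) + B, and with blocker it is A(1 − f) + B. Their difference is:

D = A(1) − A(1 − f).

D can be near zero because α7 contributes nothing, or because f is too small to change its contribution. Equal gains cannot distinguish these cases.

Potency in vitro does not supply f, which also depends on how much antagonist reaches the receptors. In mice, scant evidence puts f at roughly 1/6 after 10 mg/kg of MLA. The comparison would then be between A(1) and A(5/6), which could be very similar. The value in rats isn't established, so the rat experiment needs its own evidence of blockade.

To get it, use a treatment for which B should be zero, namely a known selective α7 agonist. Test vehicle, agonist, and agonist plus MLA with the same route, timing and attention task. MLA findings are mixed across laboratories, so do this in your own animals. If the agonist's gain survives, D = 0 for the experimental drug carries no information.

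The equation also suggests a workable design, which is to choose a blocker and dose with a high measured brain occupancy. In mice, the desensitizing silent agonist NS-6740 approaches full occupancy at 10 mg/kg subcutaneously. Given 10 minutes before BMS-933043 (0.3 mg/kg subcutaneously) and 40 minutes before training, it removes that agonist's 24-hour object recognition benefit in C57Bl/6 males. For rat attention, it is something to try under the same three-group check.

Lastly, the model assumes that the blocker does not itself lower performance. Test it alone, ideally with baseline accuracy high enough to fall.

With these controls, read a clearly positive D as support for α7. Without verified blockade, read a zero D as inconclusive and leave α7 in the model.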